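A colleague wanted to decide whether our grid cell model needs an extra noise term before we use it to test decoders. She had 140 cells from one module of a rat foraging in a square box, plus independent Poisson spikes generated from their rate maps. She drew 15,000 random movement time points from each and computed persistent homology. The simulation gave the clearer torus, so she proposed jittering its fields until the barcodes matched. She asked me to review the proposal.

Recorded spikes arise from spatial tuning combined with shared rhythms, whose peaks probably carry the most reliable population patterns. In plain Poisson spikes, activity peaks reflect chance excesses. Random sampling largely hides a recorded torus while strengthening a Poisson one, and keeping the most active vectors does the opposite. Your jitter could therefore end up fitting a consequence of sampling.

Before adding noise, analyze both datasets twice, using 15,000 random movement vectors and the 15,000 with the highest mean activity. Do likewise for a control simulation in which all rates are multiplied by one rectified sum of cosines, scaled to average one. Take its frequencies from your spike spectra, typically near 4 and 8 Hz.

Keep later processing identical, score H1 and H2 separately, and repeat over about 20 simulations and draws. Report all six combinations. If the ranking flips and the control follows the recording, your original comparison gives no grounds for jitter. Measure the gap yourself, since its direction is better established than its size or cause.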